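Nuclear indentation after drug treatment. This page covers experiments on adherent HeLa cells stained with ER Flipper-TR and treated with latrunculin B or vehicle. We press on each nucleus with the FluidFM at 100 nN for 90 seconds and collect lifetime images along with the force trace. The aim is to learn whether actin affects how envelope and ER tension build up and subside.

1. Mount a sharpened cylinder. It loads locally, showing drug effects that pyramids can hide.
2. Image before, during and immediately after contact. Removing a pyramid apparently stresses cells again, so envelope and ER lifetimes climb when you would expect a fall. Cylinders avoid this.
3. Subtract the final held lifetime from the first retracted one. Passive relaxation cannot explain a positive value.
4. Compare with untouched and continuously indented cells to exclude drift and creep.
5. Pilot each new setup, because the supporting evidence is sparse.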